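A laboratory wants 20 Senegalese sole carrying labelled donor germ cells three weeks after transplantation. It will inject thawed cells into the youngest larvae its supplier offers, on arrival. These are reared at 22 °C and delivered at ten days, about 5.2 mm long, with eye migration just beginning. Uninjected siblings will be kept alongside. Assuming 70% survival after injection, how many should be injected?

Solution. Autofluorescence might inflate the count, but the uninjected siblings will reveal that background.

Taking the youngest recipients on offer can be costly, since a developing tissue probably accepts a graft only during a limited period, which may not have begun. In sole, pelagic six-day larvae incorporate cells less than half as often as those entering metamorphosis. That penalty requires larvae that are short of this stage, however, and the supplier's youngest have just reached it.

The onset of metamorphosis is the recommended time to inject sole, so the standard planning rate of 0.27 applies. Divide the positives wanted by the product of survival and incorporation: 20 / (0.70 × 0.27) gives 106 larvae. Allow the ordinary margin by preparing about 130, and inject them on arrival as planned.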